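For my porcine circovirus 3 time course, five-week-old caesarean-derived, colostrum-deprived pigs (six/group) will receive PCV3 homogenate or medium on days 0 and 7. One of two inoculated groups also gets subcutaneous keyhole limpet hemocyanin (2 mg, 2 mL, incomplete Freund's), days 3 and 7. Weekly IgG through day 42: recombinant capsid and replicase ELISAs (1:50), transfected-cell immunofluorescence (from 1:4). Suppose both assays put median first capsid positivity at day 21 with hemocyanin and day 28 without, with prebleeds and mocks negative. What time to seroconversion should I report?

Consider what the pig's B cells encounter. Capsid arrives on days 0 and 7, with no maternal antibody to mask it, and more follows as the virus replicates. Within hours of the day 3 injection, hemocyanin reaches the draining nodes, and the oil depot keeps supplying it for weeks. Responding cells divide and switch class over days, and their IgG is stable through clotting and frozen storage.

Could that stimulation produce IgG that merely looks like capsid antibody? Hemocyanin elicits cross-reactive anti-glycan antibodies, adjuvant can raise background at 1:50, and your mocks test neither. However, this IgG would have to cross the ELISA cutoff and stain capsid-expressing cells in the same week. Sticky or anti-glycan antibody should also stain their untransfected neighbours, and would probably be evident by day 14. True capsid antibody is much likelier.

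The larger limitation is the wait between bleeds, since antibody crossing the threshold on day 15 goes unseen until day 21.

Report median capsid IgG seroconversion as first detected 21 days after the first inoculation with hemocyanin plus adjuvant, and 28 days without. State that weekly sampling places these at days 14 to 21 and 21 to 28, so the gap need not be a full week.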